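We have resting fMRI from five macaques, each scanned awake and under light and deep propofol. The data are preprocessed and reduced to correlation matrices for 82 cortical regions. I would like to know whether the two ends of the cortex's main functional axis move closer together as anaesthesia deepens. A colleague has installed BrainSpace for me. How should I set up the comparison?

Your outcome is principal gradient range, the maximum minus the minimum of the first diffusion map component. Plan several kernels and densities before looking at it, because the usual settings can miss a contraction. Keeping 10% of each row leaves about eight connections per region, and the normalized angle kernel then compresses differences in similarity. This loss of contrast is a plausible, though untested, explanation.

Declare cosine similarity, 10% density and alpha 0.5 as primary. Then run normalized angle at 10%, 50% and 90% density, which BrainSpace calls sparsity 0.9, 0.5 and 0.1. Add denser cosine runs, although the benefits may not accumulate. Alpha makes little difference, so leave it fixed.

Confirm that every affinity graph is connected, since fragmentation inflates range. If any breaks apart, raise density for all scans.

Compare states within animals under identical settings, and report standardized effect sizes for every variant. The evidence favouring cosine comes from few animals, so check that your variants agree in direction. A null under the usual settings alone cannot rule out contraction.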